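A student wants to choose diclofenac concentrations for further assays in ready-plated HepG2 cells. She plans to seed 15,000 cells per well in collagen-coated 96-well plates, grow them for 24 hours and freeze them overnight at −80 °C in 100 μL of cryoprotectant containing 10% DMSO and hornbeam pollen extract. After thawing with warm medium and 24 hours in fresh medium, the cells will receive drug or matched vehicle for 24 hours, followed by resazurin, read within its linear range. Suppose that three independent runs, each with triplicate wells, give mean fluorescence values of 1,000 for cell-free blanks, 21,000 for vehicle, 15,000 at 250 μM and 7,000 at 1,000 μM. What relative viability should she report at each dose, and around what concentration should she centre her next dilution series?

She should report 70% relative viability at 250 μM and 30% at 1,000 μM, and centre her next series on about 500 μM.

The cell-free blank is subtracted from every reading first, leaving a vehicle signal of 21,000 − 1,000 = 20,000. At 250 μM, viability is (15,000 − 1,000)/20,000 = 70%. At 1,000 μM, it is (7,000 − 1,000)/20,000 = 30%. Because the assay is within its linear range, these ratios reflect the metabolic activity remaining relative to vehicle.

The 50% point lies midway between the two responses. Dose–response curves are approximately linear against log concentration in this region, so the best estimate is the geometric mean, √(250 × 1,000) = 500 μM. This is a rough IC50, since it is interpolated from two doses.

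One might wonder whether freezing has left the cells unusually sensitive. Cells lost on thawing do not count as drug toxicity, because the vehicle wells went through the same process and define 100%. To shift the curve, stress would have to persist in the survivors and alter their response to diclofenac. They have had 24 hours in fresh medium, during which the cryoprotectant washes out and most delayed death and recovery take place. A modest remaining shift would fall well within a dilution series, and she is choosing doses for further assays in these same ready-plated cells, so their sensitivity is the one she needs. No correction is called for.

A suitable next series is 125, 250, 350, 500, 700, 1,000 and 2,000 μM, with the vehicle concentration matched throughout. This places the closest spacing around 500 μM while extending towards both ends of the curve.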